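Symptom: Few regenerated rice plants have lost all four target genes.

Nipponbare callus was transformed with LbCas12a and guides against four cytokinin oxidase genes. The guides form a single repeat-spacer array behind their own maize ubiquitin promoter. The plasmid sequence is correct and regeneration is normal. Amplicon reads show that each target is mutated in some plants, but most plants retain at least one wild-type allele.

Likely cause: Suspect the guide cassette's layout. Strong transcription and Cas12a's own processing do not ensure that a compact array will saturate editing during tissue culture. The underlying reason is unknown.

Remedy: Reclone the existing spacers so that each crRNA lies between a hammerhead and an HDV ribozyme. Assemble these units in tandem under a strong Pol II promoter, with the nuclease in a separate cassette. This combination can make nearly all plants biallelic at four sites.

Shortcuts to avoid: An array with ribozymes only at its outer ends can still edit poorly, as can a long transcript from one U6 promoter. If guides share the nuclease transcript, expect roughly half of lines at best to carry any edit in all four genes, even with individual ribozymes.

Verification: Experience differs among laboratories, so confirm the repair at your own culture temperature. Raise at least 30 independent lines from each of the old and new plasmids, and compare the proportions biallelic at every target. Exclude monoallelic and chimeric calls from the successes. If one site still lags, suspect its guide before its position.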